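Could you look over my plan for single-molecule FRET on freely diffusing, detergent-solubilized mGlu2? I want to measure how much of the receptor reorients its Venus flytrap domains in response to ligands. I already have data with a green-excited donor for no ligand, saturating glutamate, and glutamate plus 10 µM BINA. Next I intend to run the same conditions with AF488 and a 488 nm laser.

Change one thing before you begin: use 1 µM BINA for the AF488 series. The 10 µM dose is fine under green light, but at 488 nm it adds enough fluorescence to obscure bursts from picomolar protein. Alongside saturating glutamate, 1 µM is reported to give full reorientation with bursts still distinguishable.

Prepare 30 to 100 pM receptor with 10 mM glutamate, and add BINA from a tenfold weaker stock so that the solvent fraction stays the same.

Next, measure buffer with and without BINA at your working power, since the background has only been described qualitatively on one setup. It must sit well below your search threshold, which is about 6 kHz for a maximum interphoton time of 0.16 ms. For every condition and channel, calculate corrected counts = raw counts − background rate × burst duration. This repairs only bursts you have detected, which is why lowering the dose comes first.

Finally, confirm equal active fractions at both doses on your green-excited reorientation sensor. Compare the dye pairs by state populations, and state each BINA concentration.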